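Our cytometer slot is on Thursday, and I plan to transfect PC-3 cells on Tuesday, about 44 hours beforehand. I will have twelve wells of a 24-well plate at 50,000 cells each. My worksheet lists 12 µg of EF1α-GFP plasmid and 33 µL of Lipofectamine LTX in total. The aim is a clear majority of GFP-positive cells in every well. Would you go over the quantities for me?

Change the plasmid total from 12 µg to 1.2 µg, and leave the LTX at 33 µL. Each well will then receive 0.1 µg of DNA and 2.75 µL of lipid. PC-3 is very responsive to foreign DNA, and your current quantities would give only around 40% positive cells, short of a majority. The revised mix should give around 70%.

On Tuesday, dilute the plasmid stock if necessary so that you can pipette it accurately. Form the complexes as you normally would and divide them equally among the twelve wells. You can add them in serum-free medium. As a free precaution, put in no empty vector or other filler, because returning to the old DNA mass may return you to the old result. Seed an additional well to leave untransfected.

On Thursday, use that well to place the GFP gate and report the percentage among live single cells.

This recipe is established for your cells, reagent, construct and timing, so write 1.2 µg on the worksheet and use it for all twelve wells.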